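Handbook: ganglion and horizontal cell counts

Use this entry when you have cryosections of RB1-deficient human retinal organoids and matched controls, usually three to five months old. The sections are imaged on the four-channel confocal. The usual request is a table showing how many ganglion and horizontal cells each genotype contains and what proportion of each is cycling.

1. Include a cone marker on every counting section, alongside DAPI, Ki67 and either SNCG or PROX1. Dividing cone precursors can carry both neuronal markers and mimic neuronal expansion. Neither a second neuronal antibody nor an adjacent tumor map reliably separates them.

2. Validate that marker yourself, because this scheme is unbenchmarked. RXRγ labels some normal ganglion cells. If it excludes control neurons, try CRX or OTX2 and confirm tumor labeling.

3. Score through z-stacks so that signals belong to one cell. Lineage-positive, cone-negative cells are candidate neurons. Log double-positive cells as cone-like.

4. Divide double-positive cells by all lineage-positive cells for each antibody and genotype. Low values identify the cleaner antibodies.

5. Divide Ki67-positive candidates by all candidates for the cycling fraction. Add counts per organoid, since tumor growth dilutes percentages.

6. Flag apical cells, because the mimics concentrate there. Recheck cycling candidates with a VSX2 panel, because progenitors can express PROX1.

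7. Compare with single-cell sequencing when available, since finding your markers in the proliferating cone cluster can explain a disagreement.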